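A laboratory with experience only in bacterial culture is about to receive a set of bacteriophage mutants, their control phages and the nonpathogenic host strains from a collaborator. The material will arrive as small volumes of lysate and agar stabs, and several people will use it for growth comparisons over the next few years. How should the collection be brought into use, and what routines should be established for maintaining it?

Make a verified master stock of everything before anyone starts experiments, and keep all working material within one or two passages of it. Phage mutants can revert or acquire compensating mutations quickly, so repeated propagation is the main threat to the comparisons. Ask the collaborator for genotypes, parentage, sequences, permissive hosts, temperatures, cation requirements and storage advice.

On arrival, put the lysates at 4 °C in the dark. Streak the stabs promptly, check the strain markers and phage sensitivity, and freeze the hosts at −80 °C in 15 to 20% glycerol, making these stocks away from any phage. Practise double agar overlays with a control phage, using about 100 µl of host in 3 ml of 0.5 to 0.7% top agar at 45 to 50 °C, then titre everything.

Keep some of each original lysate. Purify each phage through two rounds of single plaques, choosing typical ones because unusually large plaques may be revertants. Amplify once on the permissive host, centrifuge, filter at 0.22 µm and titre.

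Sequence the masters as whole genomes, including the controls, and compare each mutant directly with its control. Passage adds mutations and picking a plaque fixes them, so a pair can be correct at the target gene yet differ elsewhere. Many such differences are harmless, but if you find any, rebuild the pair from one clone and resequence it, or confirm the phenotype in independent mutants, before attributing it to that gene.

Most tailed phages keep well at 4 °C in SM buffer, but follow the collaborator's advice for each. Also freeze aliquots with glycerol at −80 °C, test recovery from one, and split the rest between two freezers. Avoid chloroform unless the phage is known to tolerate it. Give each user their own working aliquots, and put one person in charge of the masters and a log of each lot's parent, host, date and titre.

The new habit for a bacterial laboratory is containment. Use a separate bench area, dedicated pipettes and filter tips, handle uninfected hosts first, and amplify one phage at a time. Clean with fresh 10% bleach, since ethanol is unreliable against many phages, and include a phage-free lawn in every session.

For comparisons, prepare mutant and control lysates in parallel and titre them that week. Check master titres yearly, and confirm the genotype of each new lot.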